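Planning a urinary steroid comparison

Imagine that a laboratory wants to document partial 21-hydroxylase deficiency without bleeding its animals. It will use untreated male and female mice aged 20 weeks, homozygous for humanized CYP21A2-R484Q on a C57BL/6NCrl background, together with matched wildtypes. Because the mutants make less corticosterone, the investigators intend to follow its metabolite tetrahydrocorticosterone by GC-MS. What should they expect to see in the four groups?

They should expect tetrahydrocorticosterone to separate the females, but should not count on it in males. It can be undetectable even in healthy males, and a signal absent from controls cannot be seen to fall. The reason is unknown. Males may excrete little, or the assay may lack sufficient recovery or sensitivity.

The more useful change lies upstream of the enzyme. Progesterone accumulates, and a urinary tetrahydroprogesterone with three additional hydroxyl groups is raised in both male and female mutants. This compound should lead the analysis, with tetrahydrocorticosterone providing corroboration in females. The work proceeds as follows.

1. Set aside three or four mice of each sex and genotype for a pilot at the study age. Repeat this step for any other strain or age, since the best metabolite might differ.

2. House each mouse in a metabolic cage for 24 hours, record the urine volume and keep the sample at −80 °C.

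3. Acquire GC-MS data in full-scan mode. Examine the hydroxylated compound, tetrahydrocorticosterone, pregnanediol isomers and 11-oxo-pregnanediol. The simpler progesterone metabolites should not be assumed to fail.

4. Express each signal relative to creatinine or as 24-hour output, and compare mutants only with wildtypes of their own sex.

5. Inspect the wildtype traces, and remove tetrahydrocorticosterone from the analysis of any sex in which it cannot be detected.

6. Describe the hydroxylated compound's structure as tentative, because another isomer is possible. Present it as separating genotype groups, without a diagnostic cutoff, and state that the panel gives no urinary measure of glucocorticoid output in males.

The pilot determines the final choice. Select a conventional marker if it has an authentic standard and separates the genotypes just as well. If no marker works, inspect other peaks enriched in mutants or accept the need for plasma progesterone. If the hydroxylated metabolite alone works, adopt it and validate it in a fresh set of animals.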